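Dear student,

A fly geneticist would naturally assume that a domain swap which blocks cleavage of the receptor Robo1 will do just that in its relative Robo3. Yet in cultured cells, swapped Robo3 is still cut, and loses a partner that raises its surface levels. Weak signalling could then be blamed on the wrong thing. A segment removed for one reason takes all its jobs with it. Now to your plan.

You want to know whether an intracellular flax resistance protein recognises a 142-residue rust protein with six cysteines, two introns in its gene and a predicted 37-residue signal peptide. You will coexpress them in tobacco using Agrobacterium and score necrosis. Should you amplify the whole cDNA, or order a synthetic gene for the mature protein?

Your deletion, like the swap, has one intended effect, here stopping secretion. If the prediction overshoots, it may also take residues needed for stability or recognition, your equivalent of the partner's binding site. A green leaf would then make you discard a real effector.

Get the whole cDNA. Cutting a rust effector at such a distant predicted site can abolish recognition, even when keeping four more residues, or the entire signal peptide, gives strong necrosis. Others fail at full length, so make proteins starting at residues 1, 21, 27, 33 and 38, adding a start codon to each truncation. Test them in one vector, with and without the resistance gene, and accept reproducible, resistance-dependent necrosis from any of them.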